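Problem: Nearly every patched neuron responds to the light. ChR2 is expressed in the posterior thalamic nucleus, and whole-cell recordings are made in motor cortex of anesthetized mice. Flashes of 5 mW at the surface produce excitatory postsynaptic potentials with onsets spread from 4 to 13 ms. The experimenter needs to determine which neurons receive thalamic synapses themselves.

Some responses may be relayed locally, and dim light blurs their timing. Raise the power to about 20 mW, remeasure onsets, and apply 1 mM tetrodotoxin (TTX) topically. Bath-strength doses might spare deep relays. After current-evoked spiking stops, responses that remain indicate direct input. Skip the 4-aminopyridine that slice protocols require, since bright light sustains direct release in vivo without this convulsant. Test approximately 15 cells and derive a pre-drug latency threshold, typically around 5 ms. If it separates them cleanly, sort later cells by timing alone, keeping the light unchanged.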